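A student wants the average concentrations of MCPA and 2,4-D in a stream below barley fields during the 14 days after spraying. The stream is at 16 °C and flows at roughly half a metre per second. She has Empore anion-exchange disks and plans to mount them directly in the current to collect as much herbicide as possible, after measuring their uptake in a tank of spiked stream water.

Cover each disk with a 0.2 µm polyethersulfone membrane, both in the tank and in the stream.

**1. Why should she give up the faster uptake of an exposed disk?**

She needs a disk that can still be processed at the end. In such a current, an uncovered one may begin breaking down around day seven, and purifying the extract does nothing for that damage. Humic staining, greater scatter and earlier equilibration are further drawbacks. Bare disks suit presence-or-absence surveys of about one to four days. Their lifetime is poorly documented across conditions, so anyone wanting longer should first expose spares locally.

**2. How should she measure uptake by the covered sampler?**

She soaks the membranes in methanol overnight and rinses them. She conditions the disks successively with acetone, methanol, water, 1 M sodium hydroxide and water, and stores them wet. She checks recovery from spiked, dried disks using 10 mL of 9:1 ethyl acetate/acetic acid, remembering that acids with pKa near 2 may elute poorly. All acetic acid must be evaporated before methylation.

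She then withdraws samplers from the tank at intervals, renewing the water before about a tenth has been cleared and analysing it before and after renewal. Fitting M(t) = M∞(1 − exp(−kt)) to each compound's accumulated mass gives its half-time, ln(2)/k. The slope of mass against time up to that half-time, divided by mean water concentration, is the sampling rate Rs.

**3. Will one covered set serve for all 14 days?**

It should survive, but uptake may not stay linear, since half-times can be just six days. Unless including later calibration points leaves the slope almost unchanged, she should use consecutive shorter deployments to avoid an underestimate. She calculates M/(Rs × t) for each, weights the results by duration, and checks disk condition and replicate agreement.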